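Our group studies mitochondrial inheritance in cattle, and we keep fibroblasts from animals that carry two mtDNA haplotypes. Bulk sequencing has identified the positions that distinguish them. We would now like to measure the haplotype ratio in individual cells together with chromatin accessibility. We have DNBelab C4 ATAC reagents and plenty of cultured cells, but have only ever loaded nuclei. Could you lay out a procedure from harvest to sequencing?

The usual approach is to fix whole cells with formaldehyde, as on 10x, but on C4 this recovers mtDNA poorly, often below a fifth of fragments. Protein–DNA crosslinks may impede copying after encapsulation. Use cold methanol, which can bring the share to half or better and improves transcription start site enrichment. Make that substitution before titrating formaldehyde or buying more reads.

All spins last 5 minutes at 4°C.

1. Harvest and wash the fibroblasts. Suspend them in 1 mL of precooled absolute methanol and keep on ice for 10 minutes.
2. Pellet at 300 × g, take up gently in 1 mL of cold PBS, and pellet again.
3. Permeabilize on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
4. Add 1 mL of the same buffer made at pH 7.4 without NP-40. Spin at 400 × g, then repeat this wash twice.
5. Take up in PBS with 1% BSA, count with DAPI, tagment and load.
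6. In your first run, include a human–mouse mixture, aiming for mitochondrial contamination below 1% and around 2% mixed-species droplets. Also sequence bovine nuclei to similar depth. Their aggregate peaks should closely resemble those of the fixed cells.
7. Align to a cattle reference with nuclear mtDNA copies masked, and count alleles at your distinguishing positions.
8. Size the main run as mapped pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Make sure each cell also retains several thousand unique nuclear fragments.

Experience with this preparation is slight and yield depends on cell type, so use your own first-run values in that formula. If a haplotype appears only in traces, verify it with something more sensitive than Sanger sequencing.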